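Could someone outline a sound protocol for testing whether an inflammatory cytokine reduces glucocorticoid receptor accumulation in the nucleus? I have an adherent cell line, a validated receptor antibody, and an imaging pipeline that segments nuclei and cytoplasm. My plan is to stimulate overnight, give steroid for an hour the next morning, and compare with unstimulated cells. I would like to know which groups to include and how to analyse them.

Best answer: The usual approach is to replace the overnight medium with medium containing only steroid. That removes the cytokine, and the inhibition can go with it. For IL-1β in lung epithelial cells, expect about 70% of the steroid-only nuclear signal if cytokine is present both before and during the challenge, and roughly 100% with either exposure alone.

1. Write out the medium for each phase of your protocol and of any protocol you rely on. "Sustained" may mean that cytokine was also present with the steroid.

2. Take your expected effect only from a matching schedule. If you want resistance, add the cytokine again with the steroid. This choice matters most.

3. Run four steroid-treated arms, with cytokine in neither phase (S), beforehand only (P), during the challenge only (C), or in both (B). Change the medium identically in all of them, and include vehicle and cytokine-only controls.

4. Express each arm as 100 × its nuclear intensity / the nuclear intensity of S. Across independent experiments, estimate (B − P) − (C − S). A negative value indicates more than additive inhibition.

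5. Report nuclear and cytoplasmic intensities separately, and measure total receptor, since receptor loss may contribute alongside altered transport.

6. If persistence matters, vary the gap between washout and challenge.

Confirm a decrease by fractionation and immunoblotting, cytokine titration, and receptor blockade. For IL-1β, use IL-1 receptor antagonist at 1 µg/mL. Interpret an unchanged P arm against a B arm that shows inhibition. For functional resistance, measure several genes, because FKBP51, TTP and IRF8 induction can fall while GILZ and DUSP1 are spared.

The rough sizes above rest on one cell line and one washout schedule. A nonsignificant difference can conceal a small decrease, and other cytokines, longer exposures or other readouts may show lasting effects. Your P arm tests this in your cells.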